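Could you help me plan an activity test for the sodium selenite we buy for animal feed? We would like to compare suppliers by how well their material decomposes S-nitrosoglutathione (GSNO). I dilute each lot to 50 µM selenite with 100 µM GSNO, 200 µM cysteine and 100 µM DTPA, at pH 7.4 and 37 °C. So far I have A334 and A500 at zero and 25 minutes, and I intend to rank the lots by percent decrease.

What stands out is the combination of 50 µM selenite, cysteine and a 25-minute wait. At that dose, GSNO is probably gone within five minutes or so. Secondary products then build a stable absorbance that subtracting A500 fails to remove. Your GSNO contributes only about 0.09 in a 1 cm cell, so a few hundredths from products can hide half the decrease. Set the existing percentages aside, since they could put your best lot last.

1. Capture the whole reaction. Scan GSNO alone, add the selenite, add cysteine last, and take a spectrum from 250 to 600 nm every 30 seconds for 30 minutes.

2. Judge extent at the lowest point. Plot A = A334 − A500 and report (A_start − A_min)/A_start with the time of that point. Where the curve turns upward, write "at least", since products may appear before GSNO runs out.

3. Examine the spectra. Loss of the 334 nm band supports completion, while growth in raw A480 exposes the secondary products.

4. Rank the lots by speed. Fit the descent alone to A(t) = c + a·exp(−bt) and compare b. Extent cannot separate lots that all finish the job.

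5. Add dilutions giving 0.5–3 µM selenite. These can still consume most or all of the GSNO, with less to obscure the result.

6. Run two controls. GSNO with cysteine and DTPA should lose little in half an hour. Selenite with cysteine shows the product absorbance, but do not simply subtract it, because GSNO may change what forms.

7. Verify release by the Griess assay. Nitrite recovery may be only about 70%, so a gap does not establish leftover GSNO.

8. To check turnover, supply fresh GSNO with 1 mM cysteine. Otherwise, exhausted thiol could make a good lot seem spent.

Adopt a single reading for routine testing only under conditions where the full curves show no product interference.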